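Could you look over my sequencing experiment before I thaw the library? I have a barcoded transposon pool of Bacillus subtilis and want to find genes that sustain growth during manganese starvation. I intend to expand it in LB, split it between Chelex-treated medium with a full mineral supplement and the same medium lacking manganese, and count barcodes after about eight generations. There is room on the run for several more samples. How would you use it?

Spend it on different media. Barcodes only drop when mutants grow poorly, and even 1 µM iron in your supplement could prevent that. Expand the pool without added manganese, iron or zinc. Split it into that base, three flasks receiving one metal each at 1 µM, and one receiving all three. Pursue genes whose barcodes decline in the base but recover with manganese, regardless of iron rescue. Masking has little precedent, so let the iron flask test it. Finally, verify specificity in individual mutants: calprotectin should impair them relative to wild type, while its manganese-binding-deficient variant should not.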